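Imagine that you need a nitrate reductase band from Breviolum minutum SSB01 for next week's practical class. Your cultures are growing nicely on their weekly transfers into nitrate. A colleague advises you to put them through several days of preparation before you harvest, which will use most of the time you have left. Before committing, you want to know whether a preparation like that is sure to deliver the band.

Yes, provided the preparation is nitrogen starvation followed by nitrate, which works reproducibly in this strain. Harvest those healthy cultures as they stand and you'll get faint, patchy or empty lanes, even with a good blot and cells that assimilate nitrate. Would fresh nitrate alone be enough? We lack that direct comparison, so use the full recipe. Give them four days in nitrogen-free f/2. Then add 500 μM nitrate, keep ammonium out and keep the lights on. Harvest at three and six hours, and have your class look near 110 kDa.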